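Iodine-mediated coupling is meant to join a thiourea to an amine, making a guanidine. When the partner is a secondary amine, the base tetramethylpiperidine, borrowed from a procedure for primary amines, attacks the same reactive intermediate and diverts it into side products. Switching to a base that cannot form those products improves the yield.

The immune protein RIG-I is meant to capture viral RNA. A mutant unable to let go of the cell's own RNA collects more RNA overall, yet its haul barely triggers reporter cells. Host RNA has probably left little protein free for viral RNA.

Both outcomes suggest that an intended partner gets only what its competitors leave.

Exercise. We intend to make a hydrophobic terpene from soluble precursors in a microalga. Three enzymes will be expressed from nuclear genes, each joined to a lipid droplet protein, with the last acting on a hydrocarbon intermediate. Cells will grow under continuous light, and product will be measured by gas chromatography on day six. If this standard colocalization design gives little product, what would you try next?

Solution. The design multiplies the users of a resource without enlarging it, which tends to reduce each one's portion. Droplet surface stands where the reactive intermediate and RIG-I stood. The early enzymes may occupy area that would be better spent on the last, lowering output and making droplets seem a poor location. We cannot swap these competitors out like a base, because the pathway needs them, but they can work unanchored.

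Yeast pathways can lose much of a single anchor's benefit when more are added, apparently through surface competition. Other yeast and plant pathways show no loss, so the alga needs its own test. Anchor only the last enzyme, whose substrate should partition most into oil, and compare both orientations if suitable anchors exist. Then test the first alone, facing the cytosol. Pair only beneficial fusions, comparing titer with the best single fusion and blotting each protein alone and paired. Competition should show as reduced abundance in the pair.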